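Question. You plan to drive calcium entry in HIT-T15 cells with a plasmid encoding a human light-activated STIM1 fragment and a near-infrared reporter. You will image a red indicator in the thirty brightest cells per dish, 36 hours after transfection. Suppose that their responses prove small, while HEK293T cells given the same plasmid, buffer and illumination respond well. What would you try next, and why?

Model answer. A faulty plasmid or weak lamp would be most people's suspect, but the HEK293T control clears both.

The design treats the abundance of a regulator as a measure of its effect, although the host determines how much target is available. Wherever that is so, extra regulator may be useless or even obstructive.

The regulator here is the STIM1 fragment, and its target is endogenous Orai. In HIT-T15, higher expression is known to accompany smaller calcium responses. An imbalance between the two proteins is the likely reason, though the mechanism is unproven. The thirty brightest cells thus understate what the tool can do, and adding DNA could strengthen the false impression that it fails in this line.

I would next examine dimmer cells and co-express the channel, which makes responses largely independent of expression. I would compare the original plasmid with one carrying the fragment and human Orai1 on a single transcript, avoiding fly Orai because mixed pairs fail. Sampling every brightness, nonresponders included, I would plot baseline and (F − F0)/F0 at roughly 100 seconds against reporter signal. The fragment alone should give a downward slope. Success with the pair means that bright cells respond again, and a flat line is enough.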